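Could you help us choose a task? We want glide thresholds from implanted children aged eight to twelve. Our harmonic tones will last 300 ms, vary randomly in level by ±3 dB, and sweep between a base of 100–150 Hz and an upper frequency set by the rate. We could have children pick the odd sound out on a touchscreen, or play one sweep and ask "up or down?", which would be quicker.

Loudness cues are the usual worry with implants, but your level variation already makes small loudness differences a poor guide.

I'm more interested in the fact that changing your rate changes something else too. When a reading responds to two things, whichever samples carry more of the unwanted one seem to have more of the wanted one. In fluorescence binding assays, leftover DNA and RNA raise the signal without any target, probably by thickening the solution, and so pass for binding.

Your unwanted contributor is overall pitch. Listeners are known to say "up" to high sounds, and they keep doing so when a randomised base makes that useless. Your steepest sweeps reach highest, so even falls will attract "up". A child could appear to get worse as the glide gets larger, and you would mistake a response habit for poor hearing.

Take the odd-one-out task, which largely avoids this, provided that the rise and fall in each trial cover exactly the same frequencies. Play a reference, then its copy and its reversal in random order, 300 ms apart, and ask which of the last two differed. Practise at about 11 octaves/s, and expect thresholds around 2.5, with wide variation. Fit rising and falling targets separately, leaving lapse rates loose because children often level off well below perfect, and report the rate at d′ = 0.77.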